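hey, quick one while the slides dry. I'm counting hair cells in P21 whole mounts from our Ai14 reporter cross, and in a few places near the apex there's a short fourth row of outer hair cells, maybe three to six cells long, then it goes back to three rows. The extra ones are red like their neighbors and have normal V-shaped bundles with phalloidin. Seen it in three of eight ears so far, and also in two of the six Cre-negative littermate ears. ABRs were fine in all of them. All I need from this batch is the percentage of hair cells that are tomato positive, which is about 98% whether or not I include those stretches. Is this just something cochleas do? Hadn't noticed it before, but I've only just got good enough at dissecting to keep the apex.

Yes, it's just something cochleas do. Short stretches of a fourth outer hair cell row are common in normal mice, particularly toward the apex, where the rows are less orderly. You're seeing them now because you're keeping the apex.

They turn up about as often in your Cre-negative littermates and the ABRs are fine, so there's nothing to chase. The extra cells are red in the Cre-positive ears because they're ordinary hair cells that recombined like their neighbors.

Include them in both the tomato-positive and total counts, do the same for every ear, and report your 98%.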